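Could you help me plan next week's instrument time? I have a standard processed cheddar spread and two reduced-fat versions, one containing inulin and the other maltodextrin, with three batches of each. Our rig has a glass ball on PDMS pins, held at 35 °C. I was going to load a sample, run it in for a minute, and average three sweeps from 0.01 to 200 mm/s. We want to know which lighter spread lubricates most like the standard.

Remove the run-in, and base your comparison on the first sweep from each fresh portion. Sliding seems to coalesce the fat into a film that stays on the surfaces and lowers subsequent friction. Some formulations change much more than others, so your planned average could make a poor match look close.

1. Start with a stable Newtonian oil on fresh pins, using your three sweeps. If it drifts, condition and clean the pins before any cheese goes in.

2. Take several aliquots per batch, loading a new one for every replicate. Handle and rest them identically, then record three upward sweeps.

3. View each first sweep before trimming or smoothing. A dip around 0.3–0.5 mm/s may indicate coalescence, though your rig could place it elsewhere. Flag the data beyond it as possibly coming from altered cheese.

4. Average first sweeps at each speed within each batch, then across batches, giving the standard deviation between batches. These are your representative Stribeck curves.

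5. Do the same for sweep two and for sweep three, and display them separately as evidence on shear stability. For every aliquot, work out (μ₁ − μ₃)/μ₁ from the peak friction in sweeps one and three. There is no standard figure to expect. Little loss, no narrowing of the peak and no dip point to a stable emulsion.

6. Compare each lighter spread with the standard using first-sweep values at the low-speed peak and at speeds fixed now, such as 10 and 100 mm/s. Gaps may be smaller at 2–200 mm/s, the proposed eating range, so a striking peak difference might go unnoticed in the mouth.

7. Check whether the ranking holds in later sweeps, as it can even when the gaps narrow.

The film explanation is inferred mainly from the curves of model spreads, so compare micrographs taken before and after sliding. First sweeps have not been shown to predict mouthfeel better, and any claim about creaminess will need a tasting panel.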